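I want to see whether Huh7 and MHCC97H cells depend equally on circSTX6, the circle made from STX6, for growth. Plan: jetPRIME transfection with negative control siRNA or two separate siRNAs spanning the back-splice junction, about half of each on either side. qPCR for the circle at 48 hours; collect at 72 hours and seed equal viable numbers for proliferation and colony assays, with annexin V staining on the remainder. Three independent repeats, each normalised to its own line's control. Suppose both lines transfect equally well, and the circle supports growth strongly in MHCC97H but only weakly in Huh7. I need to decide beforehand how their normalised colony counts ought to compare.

Normalised colony counts should be clearly lower in MHCC97H than in Huh7, with both siRNAs. With each control set to 100%, MHCC97H should fall well below that, while Huh7 should stay near it or dip modestly. The direction is predictable, but the exact percentages are not.

Knockdown removes whatever support the circle provides, so the more dependent line loses the larger share of its colonies. Normalising within each line accounts for differences in baseline plating efficiency, and equal transfection removes delivery as an explanation. Seeding equal viable numbers means that the counts reflect the cells' subsequent ability to survive and divide. The knockdown will fade as colonies grow, which may soften the effect, but early cell loss and delayed division should still show at the end.

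Could the siRNAs also silence linear STX6, which contains the same exons? The two halves of each target site are adjacent only in the circle. The linear mRNA offers roughly ten contiguous matching bases to either half, well short of the extended pairing through the centre of the guide that Ago2 needs for efficient cleavage. That would be a concern for a lopsided design with most of its sequence on one side, but these are centred. Parent gene silencing is therefore unlikely to affect the comparison, and agreement between two siRNAs adds confidence.

For the analysis, I will confirm comparable circle depletion in the 48-hour qPCR, express each count as a fraction of the same repeat's control, and compare those fractions between lines across the three repeats, separately for each siRNA. Proliferation should show the same ordering. Annexin V will indicate whether apoptosis contributes, and need not rise if the circle mainly supports division.

The prediction to record is a large drop in MHCC97H colonies and a small one in Huh7.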